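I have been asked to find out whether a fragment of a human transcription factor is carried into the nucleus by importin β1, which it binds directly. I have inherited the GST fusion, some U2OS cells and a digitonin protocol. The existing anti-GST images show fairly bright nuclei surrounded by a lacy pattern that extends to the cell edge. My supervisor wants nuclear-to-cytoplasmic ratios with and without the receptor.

That lace could be fusion protein stuck to what remains of the cytoplasm. If it doubles my denominator, I will report half the true ratio, and rinsing may not shift it.

My instinct is to protect the envelope by avoiding detergent and adding 0.1% BSA. However, I have no grounds to expect that little albumin to work. The established fallback is 1%, or 10 mg/mL, and 0.01% Triton X-100 can do slightly better. A staining dose of 0.25% opens nuclei, but 0.01% is only about 0.16 mM, below the critical micelle concentration, and can leave the barrier working. I will include it and check the nuclei.

First, I will permeabilize with digitonin and wash. For accurate dosing, I will make a 1% Triton stock and use 1 µL per 100 µL of final mix. The transport buffer will also contain 1 µM fusion, 1 µM importin β1, 1 µM NTF2, 2 µM Ran and an energy-regenerating system. Direct binding means I need no importin α. After 60 minutes at room temperature, I will wash, fix, stain and measure at least 30 cells per condition. Reactions missing receptor or energy should show no accumulation.

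The benefit has little evidence behind it and no measured size, so I will process coverslips with no blocker, 1% BSA and Triton together and image them identically.

For integrity, I will take duplicates through the whole hour and apply anti-PARP, leaving out the usual permeabilization during staining. Their nuclei must remain blank, while nuclei given 0.25% Triton must stain. That only tests a barrier to about 150 kDa, so I also need a dextran close to my fusion's size.

I will adopt whichever intact condition has the darkest cytoplasm. Actual leakage would send me to less Triton or to BSA, and any warmer or longer incubation will need fresh checks.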